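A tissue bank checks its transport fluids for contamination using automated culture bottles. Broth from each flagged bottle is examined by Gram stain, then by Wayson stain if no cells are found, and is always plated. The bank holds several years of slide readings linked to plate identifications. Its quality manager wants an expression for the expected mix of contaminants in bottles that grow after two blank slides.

Quoting overall contaminant frequencies would understate whichever organisms the slides tend to miss. Let a group form fraction p of all isolates. Gram misses fraction a of these, leaving pa. Wayson misses fraction b of that remainder, leaving pab. The group's final share is therefore pab/Σ(pab), summing over groups.

The original mix survives only if ab is identical for all groups. In adult blood cultures, it can vary enough to make yeasts, predominantly Candida albicans, roughly half the remainder. Transport fluids may behave differently, so estimate each group's a and b from the bank's original readings.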